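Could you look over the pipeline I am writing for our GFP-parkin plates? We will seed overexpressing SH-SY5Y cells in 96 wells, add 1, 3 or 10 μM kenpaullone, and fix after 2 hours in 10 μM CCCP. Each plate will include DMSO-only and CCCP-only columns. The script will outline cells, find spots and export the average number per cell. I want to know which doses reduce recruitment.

In these cells, spot counts rise with CCCP yet can miss partial inhibition, most likely because parkin's one or two big spots get smaller and fainter without vanishing. Well-separated control columns therefore won't validate your script.

Intensity and area do detect kenpaullone. For each cell, divide mean spot fluorescence by mean fluorescence in the remaining cytoplasm, and sum the spot areas, with size limits that admit large clusters. Give spotless cells zero area and no ratio, and report their frequency. Judge each dose against CCCP alone on those two measures.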